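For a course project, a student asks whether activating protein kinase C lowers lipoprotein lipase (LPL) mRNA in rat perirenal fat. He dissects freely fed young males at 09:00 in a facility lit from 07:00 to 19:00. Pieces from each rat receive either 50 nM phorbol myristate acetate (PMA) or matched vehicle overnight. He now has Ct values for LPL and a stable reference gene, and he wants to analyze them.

The stimulus here is PMA, which activates protein kinase C directly, downstream of phospholipase C β4 (PLCβ4).

Question 1. When would a 09:00 dissection in this facility be a concern?

It would matter if he were testing angiotensin II. That hormone's inhibitory signal passes through PLCβ4, which is less abundant around lights-on and after fasting. Fat taken only two hours into the light phase might therefore give a false negative. On the limited evidence available, he would then choose fed donors at 13:00.

Question 2. Does he need to collect new tissue for his own question?

He does not. PMA bypasses the relay thought to limit the early response, so it should lower LPL provided the downstream pathway works. He can use his samples and apply the ordinary paired analysis.

Question 3. How should he calculate and interpret the effect?

He subtracts reference Ct from LPL Ct to obtain ΔCt, then takes treated minus vehicle ΔCt for each rat. He tests these ΔΔCt values against zero and reports 2^(−mean ΔΔCt) with a confidence interval. An interval wholly below one indicates suppression by PMA.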